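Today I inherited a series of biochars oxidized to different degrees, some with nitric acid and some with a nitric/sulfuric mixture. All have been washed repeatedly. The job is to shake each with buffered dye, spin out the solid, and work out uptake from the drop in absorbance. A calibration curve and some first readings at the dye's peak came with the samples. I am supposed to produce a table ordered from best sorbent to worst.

Before I order anything, I need to know whether a lower reading really means less dye. The calibration holds only if the dye left in solution keeps its spectrum. Heavily oxidized char can go on shedding soluble fragments after washing, and these seem to bind dye and red-shift its band by around 35 nm. For a bell-shaped band 80–100 nm wide at half height, geometry alone would cut the reading by about a third with nothing adsorbed. My leakiest char could top the table.

Could a char-only blank rescue the readings? It would remove the fragments' color, but the dye band would still be in the wrong place. So I will do the following for each char, dye and pH.

First, I will shake the char in plain buffer at the assay dose and contact time, then centrifuge. Brown liquid will be my early warning.

Second, and most important, I will scan that leachate, the test supernatant and a dye-only control. With the leachate subtracted, the test band must match the control in position and shape, within replicate scatter.

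Third, I will put known amounts of dye into solid-free leachate and compare the blank-corrected spectra with buffer standards. The binding explanation is an inference and this control is untried, but a mismatch could not be uptake by the bulk solid.

Fourth, where shape and response hold, I will enter 100 × (C0 − Cf)/C0, with C0 the control concentration and Cf the concentration remaining.

Fifth, where the band moves, I will record the leaching and shift, write "not quantifiable by this assay," and give no rank. Following the peak to its new position will not help, since free and bound dye need not absorb equally. Those samples need a separately validated method, such as chromatography with spike recovery. If they can be remade, I will ask for gentler oxidation and scan again.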